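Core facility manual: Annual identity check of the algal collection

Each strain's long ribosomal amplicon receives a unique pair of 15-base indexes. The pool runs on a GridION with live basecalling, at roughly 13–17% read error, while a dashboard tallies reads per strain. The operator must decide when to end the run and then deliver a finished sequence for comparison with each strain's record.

1. Fix the dashboard at two edits per index, with both indexes mandatory and primers configured separately. Four edits fills the tallies sooner, but can blend strains despite widely spaced indexes. Finished sequences may then be around 2% wrong instead of 0.2%.
2. Keep running until strains have at least 100 reads passing length and quality filters. Extra run time adds depth without weakening assignment.
3. If the flow cell fades, allow three edits only for strains below the minimum of 30. Book another run for any still short, because further loosening risks mixtures.
4. Search reads against the collection's references, then assemble and polish. The search exposes foreign strains that consensus calling might not suppress.
5. Validate the stopping depth by rebuilding independently sequenced strains from repeated subsamples of various sizes. Raise it if errors are still decreasing, since plateaus vary among pipelines.
6. Recalibrate after chemistry or software changes, as these settings are not broadly tested. Reserve empty index combinations, and keep the tolerance below where their share of reads leaps.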